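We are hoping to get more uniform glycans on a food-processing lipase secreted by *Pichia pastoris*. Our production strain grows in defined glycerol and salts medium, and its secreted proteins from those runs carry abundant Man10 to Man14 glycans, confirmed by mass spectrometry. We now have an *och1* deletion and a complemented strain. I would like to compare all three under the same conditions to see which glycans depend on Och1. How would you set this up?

Keep your defined medium and run the straightforward comparison. I would screen other broths if there were doubt that the parent makes the glycans of interest. *Aspergillus fumigatus*, for instance, shows Och1 products in Sabouraud but resembles its own deletion mutant in minimal medium. Your Man10 to Man14 series comes from the very conditions you intend to use, so there is already a clear signal for the deletion to remove.

1. Inoculate replicate cultures of the three strains from a single preparation of medium, and carry a cell-free portion through the workup.
2. Harvest at comparable growth stages, allowing for slower growth of the mutant.
3. Release N-glycans from equal amounts of total secreted protein.
4. Separate them beside Man5GlcNAc2 to Man9GlcNAc2 standards, recording far enough to capture the whole extended series.
5. Score a parental species as Och1-dependent when deletion removes it, complementation returns it and the blank lacks it. Support the assignments with masses and mannosidase treatment.

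Then profile the purified lipase to see whether your product has become more uniform.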